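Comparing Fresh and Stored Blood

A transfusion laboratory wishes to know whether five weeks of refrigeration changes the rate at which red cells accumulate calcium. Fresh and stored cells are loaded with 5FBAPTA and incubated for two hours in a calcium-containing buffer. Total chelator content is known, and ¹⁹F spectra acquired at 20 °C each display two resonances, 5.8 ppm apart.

Integrating only these resonances underestimates accumulation. An apparently protein-bound calcium complex, holding roughly a third of the chelated calcium, is too broad to detect at 20 °C. Wash the cells in calcium-free saline, lyse them by freezing and thawing, and obtain relaxed spectra at 37 °C. Measure the free (F), bound (B) and broad 7.3 ppm (P) signals. Uptake is the rise in (B + P)/(F + B + P) multiplied by total chelator. Because the hidden share is poorly established, determine P separately for fresh and stored cells.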